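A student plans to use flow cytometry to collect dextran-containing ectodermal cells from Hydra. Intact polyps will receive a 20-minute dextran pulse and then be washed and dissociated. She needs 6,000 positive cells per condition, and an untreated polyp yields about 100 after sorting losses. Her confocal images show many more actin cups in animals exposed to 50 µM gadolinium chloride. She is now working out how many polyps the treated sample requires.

**Question 1. How many treated polyps should she prepare?**

She should prepare 60, the same as for controls, by dividing 6,000 by the untreated yield of 100. If she assumed a fivefold gain and used twelve, she should expect only about 1,200 cells.

**Question 2. Why do the extra cups not justify a smaller sample?**

The sorter detects retained cargo, which requires cups to close. Cup abundance is initiation rate multiplied by lifetime, so slow or abortive cups can raise it with no additional engulfment. In intact Hydra, this treatment markedly increases cups but gives no detectable increase in dextran-filled macropinosomes after such a pulse. Dissociating the animals afterward cannot add uptake that never occurred.

**Question 3. What would justify one?**

She would need a gain in positive cells recovered per polyp. The uptake evidence is limited and comes from imaging, so she should check on her own sorter. She can pulse and wash both groups in parallel, using at least three independent preparations, and compare yields within each. Including a pH-insensitive dextran tests whether weak acidification is hiding positive cells.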